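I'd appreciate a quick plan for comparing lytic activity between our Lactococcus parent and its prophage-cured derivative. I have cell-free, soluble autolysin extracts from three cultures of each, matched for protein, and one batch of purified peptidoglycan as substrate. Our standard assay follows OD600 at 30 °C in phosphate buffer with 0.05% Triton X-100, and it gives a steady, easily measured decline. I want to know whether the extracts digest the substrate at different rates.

Run the standard assay at 30 °C, just as you propose. Detergent becomes a concern when comparing intact cells, where permeabilization can conceal a membrane-dependent difference and warm, plain buffer is needed to look for it. Your soluble extracts and purified peptidoglycan have no cell membrane to permeabilize, and your signal is already adequate.

Add equal protein to equal substrate, include a substrate-only control, and subtract its slope from each initial linear slope. Compare the strains' rates against variation among independent extracts, and report the result as extracted hydrolase activity.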